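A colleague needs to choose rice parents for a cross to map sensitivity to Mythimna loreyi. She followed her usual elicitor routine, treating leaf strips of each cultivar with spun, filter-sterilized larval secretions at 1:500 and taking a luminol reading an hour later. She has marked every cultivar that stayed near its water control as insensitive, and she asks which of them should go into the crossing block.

The secretions were only spun and filtered, so their small molecules went into the luminol reaction. Such material suppresses the light even at 1:500, and a responsive cultivar can appear insensitive. No parent should be chosen from these scores. Boiling is unlikely to rescue the screen, and greater dilution would reduce the stimulus.

She should dialyze unheated, cleared secretions through a 3.5 kDa membrane, for instance overnight against several large changes of cold water. The contents of the bag then go onto rested strips at 1:100, with the dose scaled up for any volume gained. Each cultivar needs its own water control and readings before treatment and near one, three and five hours. She can then rank cultivars by their rise in calibrated H2O2 over controls.

Before rescreening, she should verify without tissue that 2 µM H2O2 adds similar light in the preparation and in water, then confirm that it still elicits a burst. The cross would map sensitivity to the high-molecular-weight fraction, since dialysis can remove short peptides and fatty acid conjugates.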